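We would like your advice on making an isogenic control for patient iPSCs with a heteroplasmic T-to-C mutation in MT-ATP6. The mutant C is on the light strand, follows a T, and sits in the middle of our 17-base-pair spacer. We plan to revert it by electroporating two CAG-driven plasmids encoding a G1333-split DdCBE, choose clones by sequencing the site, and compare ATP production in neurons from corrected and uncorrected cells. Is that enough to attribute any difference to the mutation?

No, because a clone can be corrected at ATP6 and altered elsewhere. In mouse 3T3 cells, strong two-plasmid expression drives editing across the mitochondrial genome at up to about fifteen times background. Linking the monomers with T2A and adding a 3′K19 hammerhead ribozyme brings that to background, with two- to threefold less target editing. Those cells also edit a central cytosine better with G1333-C bound to the opposite strand. Treat both as predictions for your iPSCs.

1. Fuse G1333-C to the heavy-strand TALE and G1333-N to its partner. Compare this with the swapped pair at one week and keep the winner.
2. Rebuild it with T2A, placing the ribozyme after the stop codon and before the polyadenylation signal.
3. Sequence all the mitochondrial DNA from untreated cells and both treatments. Switch if average and worst-site off-target editing both decline.
4. If correction is insufficient, express the linked editor stably for four weeks or longer, then resequence.

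Choose as your control a well-corrected clone whose remaining mitochondrial sequence matches the parent's, site by site.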